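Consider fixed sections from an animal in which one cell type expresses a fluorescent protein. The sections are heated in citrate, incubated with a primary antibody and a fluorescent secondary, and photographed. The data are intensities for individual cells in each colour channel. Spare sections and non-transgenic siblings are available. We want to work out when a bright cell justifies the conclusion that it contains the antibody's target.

Step 1. Fluorescence from different sources adds. At fixed, unsaturated settings, a cell's intensity in one channel is

I = T + N + A + sR.

Here T is signal that depends on the primary, N is nonspecific secondary binding, A is autofluorescence and other background, R is the untreated reporter's brightness in that channel, and s is the fraction surviving treatment.

Step 2. Subtracting a non-transgenic no-primary control removes N + A and leaves T + sR. Reading this remainder as target assumes that sR is zero.

Step 3. Heating does not guarantee that. Boiling citrate can quench GFP, yet YFP and DsRed can withstand both boiling and lithium borohydride under bright light. YFP contributes to the 488 channel, and DsRed to the 555 channel.

Step 4. A bright reporter cell is therefore compatible with T = 0. Shape cannot resolve this, because a cytosolic reporter and a cytoplasmic target fill the same space. Expression there is undetermined. In reporter-negative cells R = 0, so staining may be real.

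Step 5. To find whether sR matters, image unstained transgenic sections before and after the exact treatment at the intended exposure. The first image locates the reporter, and the second gives A + sR. A treated, unstained non-transgenic sibling gives A. The channel is free only if these last two match.

Step 6. Otherwise, make R zero by design. Detect the target in a separate channel, such as far-red, and reserve the reporter's channel in every round. Alternatively, stain non-transgenic siblings.

Step 7. Now I = T + N + A. Omit the primary on matching tissue, including the reporter line itself, and require the signal to disappear. Antibody validation then connects T to the intended protein.

No general value of s is known. The evidence is qualitative, from a few larval zebrafish retinal lines, and results vary between laboratories, so perform Step 5 for each line and preparation.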